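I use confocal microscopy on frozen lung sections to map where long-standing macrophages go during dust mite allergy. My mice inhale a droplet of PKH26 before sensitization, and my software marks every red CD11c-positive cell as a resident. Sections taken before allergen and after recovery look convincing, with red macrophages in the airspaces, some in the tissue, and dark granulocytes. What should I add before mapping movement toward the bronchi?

Add sections from allergic mice a day into the challenges and near their end. Dendritic cells also express CD11c and can become red temporarily, mimicking macrophage migration even when granulocytes, monocytes and recovery sections look clean. Classify cells with CD64, MerTK and MHCII while the dye channel is hidden, then score red counts and fractions against labeled saline and undyed allergic sections. Exclude dendritic cells from your map. Measure tissue macrophage labeling at baseline too, since it may precede any movement. The supporting evidence is narrow and cytometric, so verify both patterns in your images.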